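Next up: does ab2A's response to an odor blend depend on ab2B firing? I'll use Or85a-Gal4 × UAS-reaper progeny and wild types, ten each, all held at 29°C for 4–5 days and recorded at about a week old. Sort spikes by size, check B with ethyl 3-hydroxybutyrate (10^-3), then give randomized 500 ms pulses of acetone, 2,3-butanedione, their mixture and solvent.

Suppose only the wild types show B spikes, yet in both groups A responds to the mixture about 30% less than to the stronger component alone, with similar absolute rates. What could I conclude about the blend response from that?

The obvious reading is that A's reduced response to the blend does not need B firing, since removing B's spikes leaves the reduction the same size.

What could undo that is an incomplete ablation. Neighbouring neurons in a sensillum can inhibit each other electrically, so if B were still working in the reaper flies, I would just be comparing two intact sensilla. That would require B to be firing undetected in the very sensilla I record. But ethyl 3-hydroxybutyrate at 10^-3 drives ab2B strongly, and it reveals B spikes in wild types and none in the reaper progeny. That is a direct functional check, and a surviving, responsive B would be hard to miss.

The similar absolute A rates also argue against the manipulation having damaged A or shifted its operating range. Both groups share the 29°C treatment and age, and randomized pulses keep adaptation from consistently penalizing the mixture. Missorted B spikes cannot produce the reduction in sensilla that have none.

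If B firing caused the suppression, the mixture response in the reaper flies should have risen toward that of the stronger component. It stays about 30% below. Ten flies per group could miss a small contribution, but the main reading holds: the blend suppresses ab2A's response without ab2B firing, consistent with an interaction between the odorants at A itself.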